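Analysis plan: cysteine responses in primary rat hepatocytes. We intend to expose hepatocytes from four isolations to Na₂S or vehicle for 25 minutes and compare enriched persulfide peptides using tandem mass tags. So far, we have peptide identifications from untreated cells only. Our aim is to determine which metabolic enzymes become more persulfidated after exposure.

These data arise when biotin-tagged cysteine peptides are captured and those attached through a disulfide are released by reduction. Resting cells supply many such peptides, so only ratios against vehicle can show induction.

Comparing Na₂S with vehicle alone risks an uninterpretable result. Sulfide cannot directly modify reduced thiols, and a short exposure may raise almost no sites, although polysulfide or hours of GYY4137 can raise most. That expectation rests on one cell line, and laboratories differ. Sulfide salts can increase total persulfidation in other cells within 1 to 24 hours, and the cause of the discrepancy is untested.

1. We will first pilot vehicle, Na₂S and a positive control of 200 μM Na₂S₄ for 30 minutes in our hepatocytes. Every later multiplex will retain that control.
2. We will quench with trichloroacetic acid, label with iodoacetyl-biotin under denaturing conditions, and digest without reduction. Peptides will be mass-tagged and pooled, with some input saved. Streptavidin capture, TCEP elution and iodoacetamide alkylation will follow.
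3. Each ratio will be divided by the median ratio of non-cysteine input peptides, because centering the eluate would erase a widespread increase.
4. We will discard eluted peptides lacking cysteine, rotate tags across four replicates, and require quantification in three. Hits must rise at least 1.3-fold with p ≤ 0.05 in a one-sample t-test of log ratios. Scattered hits must also survive multiple-testing correction.
5. To assess disulfide-linked false positives, we will count bead-retained peptides bearing both biotin and iodoacetamide labels, expecting about 1-2%.

The pilot decides what follows. Flat Na₂S ratios beside shifted Na₂S₄ ratios will support no detectable induction, without excluding rare sites or other biological effects. We will then measure total persulfidation in identically treated cells and vary dose and duration. If both distributions are flat, we will examine reagents, enrichment and normalization before using more hepatocytes.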